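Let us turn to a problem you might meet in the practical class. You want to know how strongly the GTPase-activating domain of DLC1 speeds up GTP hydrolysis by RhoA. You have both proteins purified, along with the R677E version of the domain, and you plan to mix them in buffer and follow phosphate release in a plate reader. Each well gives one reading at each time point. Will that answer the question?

Ask what a single pooled reading could conceal. In human umbilical vein endothelial cells, overexpressed DLC1 blocks thrombin-induced Rho activation at the basal membrane, although a pull-down from the whole culture still shows RhoA activation. The likely reason is that active Rho elsewhere in the cell dominates the lysate, though poorly expressing neighbours could also supply it. There, you would image expressing cells during stimulation, using an active-Rho sensor and total internal reflection fluorescence.

Now look at what is in our well: purified proteins in a mixed solution. It has no basal membrane, no compartments and no cells that failed to express. Every RhoA molecule has the same access to DLC1, so the bulk rate is the quantity we want.

Load RhoA with GTP, remove the free nucleotide, and start the reaction at several concentrations of the DLC1 domain. Include RhoA alone, the GAP-dead R677E domain and a blank without RhoA. Convert the signal using phosphate standards, measure initial rates, and subtract intrinsic hydrolysis. For this question, go ahead with the plate reader.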